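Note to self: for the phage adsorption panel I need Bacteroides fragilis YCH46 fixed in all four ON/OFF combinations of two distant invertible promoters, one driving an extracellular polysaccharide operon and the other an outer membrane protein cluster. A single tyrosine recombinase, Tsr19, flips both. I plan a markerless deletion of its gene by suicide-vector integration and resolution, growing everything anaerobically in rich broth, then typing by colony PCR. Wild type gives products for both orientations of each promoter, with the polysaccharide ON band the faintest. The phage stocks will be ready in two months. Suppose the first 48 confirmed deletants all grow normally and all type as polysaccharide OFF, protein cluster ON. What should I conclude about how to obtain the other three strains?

Tsr19 flips both promoters, so deleting its gene should freeze whichever arrangement a cell had when the enzyme ran out. The deletion therefore samples existing states without creating new ones. Wild type shows both orientations at each locus, but the faint polysaccharide ON band suggests that this state is uncommon, and endpoint PCR can make a small minority look substantial.

Forty-eight identical deletants could suggest that the other combinations are lethal. That is a poor reading, because the other orientations occur in wild type, and normal growth of this one class says nothing about the rest. A typing failure is also unlikely, since the primers detect all four orientations in the parent. Another recombinase resetting both loci is possible, but nothing here requires it.

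The simpler explanation is a skewed starting population combined with clonal bottlenecks. Integration and resolution each pass through single cells, so these deletants may largely be relatives that inherited the commonest state. Even if they were independent, finding none in 48 would be compatible with the other states together making up several percent. The combination needing both minority orientations could be far rarer. Picking more colonies or repeating the deletion could therefore consume the two months without completing the set.

What I need is to restart switching and then stop it again. The deletants should retain their inversion sites, so supplying Tsr19 from a plasmid ought to unlock them. Expression from a reasonably strong heterologous promoter should encourage repeated flipping and broaden the mixture, although equal proportions are not guaranteed. Losing the plasmid would then fix each lineage in a shared genetic background.

I conclude that the other three strains are probably obtainable, and I will put tsr19 on a curable shuttle plasmid in one confirmed deletant, allow switching, cure it and type the resulting colonies. I will check that the missing orientations have become readily detectable before curing, and confirm that each final, restreaked clone is plasmid-free with only one orientation per locus. I am fairly confident in this route, though less sure that the rarest combination will appear in the first round.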